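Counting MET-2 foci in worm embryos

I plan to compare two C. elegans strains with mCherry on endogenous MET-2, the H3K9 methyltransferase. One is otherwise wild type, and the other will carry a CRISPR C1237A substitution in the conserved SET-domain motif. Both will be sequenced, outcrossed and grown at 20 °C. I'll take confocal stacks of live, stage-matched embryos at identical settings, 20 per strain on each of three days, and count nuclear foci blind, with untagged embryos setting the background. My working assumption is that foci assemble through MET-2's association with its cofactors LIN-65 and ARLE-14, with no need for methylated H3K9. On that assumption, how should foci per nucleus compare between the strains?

Let's start with what the substitution takes away. C1237A is intended to disable methyl transfer, so we expect H3K9me2 to fall sharply while the protein is still made. What we count, though, is mCherry on MET-2 itself. If foci assemble through LIN-65 and ARLE-14 without needing methylated H3K9, losing the mark removes nothing that assembly requires.

We should ask whether the substitution could do more than stop catalysis. A conserved SET-domain cysteine can help organise the active site, including through zinc binding, so replacing it might destabilise MET-2 or weaken cofactor binding. To change our answer, that would have to deplete nuclear MET-2 or break up the complex enough to push foci below the detection threshold. But we are changing one residue in the catalytic region of a large, multidomain protein, and a local defect there is much likelier than loss of the whole protein or its partner contacts. Total and nuclear mCherry intensity in the same stacks would reveal any substantial depletion.

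We might also wonder whether losing H3K9me2 rearranges chromatin enough to merge or scatter the foci. The mark helps anchor heterochromatin at the nuclear periphery, so their positions could shift. Changing the count, however, would require many foci to fuse or split at confocal resolution, and moving them does not by itself do that. Stage matching already deals with the more obvious source of variation, which is that foci develop as embryogenesis proceeds.

So, on your assumption, we expect about the same number of foci per nucleus in both strains, with a mutant-to-wild-type ratio near one. Small differences in brightness or position would be compatible with that. A large drop in count despite normal nuclear mCherry would be a reason to revisit the assumption and check cofactor binding, but it is not the predicted result.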